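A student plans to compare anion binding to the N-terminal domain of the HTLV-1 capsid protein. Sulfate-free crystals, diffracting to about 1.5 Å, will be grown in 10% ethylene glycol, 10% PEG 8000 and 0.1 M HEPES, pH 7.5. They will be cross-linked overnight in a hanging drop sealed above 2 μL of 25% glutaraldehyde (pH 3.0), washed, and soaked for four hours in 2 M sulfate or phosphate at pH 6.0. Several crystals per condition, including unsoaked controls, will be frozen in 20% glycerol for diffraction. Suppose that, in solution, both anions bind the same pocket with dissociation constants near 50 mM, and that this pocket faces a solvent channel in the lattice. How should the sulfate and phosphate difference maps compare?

The two maps should look almost identical. Occupancy is approximately 2,000/(2,000 + 50), or 98%, for either anion. Both are tetrahedral, similar in size and have essentially the same electron count, so each should give a strong positive peak in the same pocket.

Could the treatment prevent this? Glutaraldehyde reacts mainly with lysines, so it would have to modify an essential pocket residue in most molecules, or seal the channel. Vapour delivery is comparatively gentle, and cross-linked crystals normally remain porous to small ions. The acidic glutaraldehyde is separate from the buffered drop. Cross-linking also helps the lattice withstand the salt, and four hours is ample for diffusion. Even a tenfold loss of affinity would leave about 80% occupancy, while a decline from 1.5 Å to roughly 2.2 Å would still leave these dense ions obvious. The anion should be kept in the glycerol solution so that it stays bound during cryoprotection.

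The straightforward expectation therefore holds. Both soaks should show a comparable peak at the same site, with tetrahedral shape at high resolution, where the unsoaked controls show only water or weaker solvent density. Small differences in hydrogen bonding are possible because phosphate is mostly H₂PO₄⁻ at pH 6, but ordinary difference maps will not distinguish the two ions, and each is identified by the soak used.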